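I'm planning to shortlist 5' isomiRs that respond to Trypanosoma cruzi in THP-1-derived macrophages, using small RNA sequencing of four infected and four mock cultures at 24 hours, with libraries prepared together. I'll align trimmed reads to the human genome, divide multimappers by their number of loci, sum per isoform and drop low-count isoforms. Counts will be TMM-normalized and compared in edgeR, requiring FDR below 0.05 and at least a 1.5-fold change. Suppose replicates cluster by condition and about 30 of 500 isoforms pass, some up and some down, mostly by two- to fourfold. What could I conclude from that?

Suppose my shortlist later failed, even though the replicates clustered neatly. Which step could have misled me without showing it?

Working backwards, I reach the statistics first. Could the hits be peculiar to edgeR and TMM? TMM assumes that most isoforms are unchanged, which fits 470 of 500 not passing and the hits going both ways. A scaling error would push everything in one direction, and would need to approach twofold to create these effects. Another sensible method might swap a few borderline entries, but it should retain most two- to fourfold changes among adequately counted isoforms.

Before that comes alignment. Only infected cultures contain parasite RNA, so misassigned reads would actually reinforce the clustering. However, they would have to closely match a human microRNA locus over nearly their full length, which is unlikely for reads of about 22 bases, and they could not readily explain the decreases. Dividing multimappers can blur which paralogue produced a sequence, but the same rule applies in both conditions. I would inspect very short or ambiguous hits without expecting them to overturn the list.

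Then there is what the counts mean. If infection triples a precursor's output, its canonical microRNA and its isomiRs can all triple together. That is quite likely for many of my hits, and no mock control would flag it. Those isomiRs would still be responding in abundance, which is what I set out to find. I would go wrong only by claiming that their processing had changed.

I could conclude that about 30 isoforms change in relative abundance in infected cultures at 24 hours, and that those with shifted 5' ends form a sound shortlist. I would prioritize the well-counted ones with larger changes and plot each against its canonical partner to see which responses are isoform-specific. Altered cleavage and effects on targets would remain questions for follow-up.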